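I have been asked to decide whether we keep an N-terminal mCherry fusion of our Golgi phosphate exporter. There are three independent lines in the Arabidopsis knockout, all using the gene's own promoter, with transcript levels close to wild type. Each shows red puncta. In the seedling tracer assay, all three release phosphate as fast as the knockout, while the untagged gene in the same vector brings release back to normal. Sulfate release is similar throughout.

First I check expression, since it determines whether I can take high efflux at face value. A heavily overproduced Golgi exporter can mimic the knockout even when active, probably by spilling onto the plasma membrane. With a strong promoter, I would need new lines before judging. These already use the endogenous promoter and have wild-type transcript levels, so that concern does not apply. The ordinary reading stands: the untagged gene complements, and the fusion does not. I will report that, drop this construct and try the tag elsewhere.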